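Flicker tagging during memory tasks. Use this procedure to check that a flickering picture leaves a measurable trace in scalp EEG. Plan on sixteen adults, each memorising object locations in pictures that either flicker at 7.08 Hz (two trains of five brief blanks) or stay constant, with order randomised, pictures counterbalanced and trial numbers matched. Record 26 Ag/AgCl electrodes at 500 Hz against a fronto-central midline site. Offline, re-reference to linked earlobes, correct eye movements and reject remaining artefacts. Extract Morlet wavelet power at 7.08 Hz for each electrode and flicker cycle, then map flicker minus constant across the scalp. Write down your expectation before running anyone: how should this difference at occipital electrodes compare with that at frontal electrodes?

Each blank evokes a response in visual cortex, so a regular train concentrates power at the flicker frequency and its harmonics. These generators lie directly beneath the occipital electrodes, and their fields spread through the head, generally weakening with distance.

Could that spread, or flicker activity in the reference, make the map look uniform? Offline re-referencing cancels the contribution of the original fronto-central site. The earlobes may pick up some visual signal and introduce it into every channel, but to level the map they would need roughly half the occipital amplitude, which is unlikely so far from the source. Both effects can add a modest frontal difference without changing the ranking, and this check does not require frontal activity to have its own generator.

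Record the expectation that flicker minus constant power at 7.08 Hz will be positive and clearly larger occipitally than frontally. It should build over the first cycles of each train and peak around O1, Oz and O2.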